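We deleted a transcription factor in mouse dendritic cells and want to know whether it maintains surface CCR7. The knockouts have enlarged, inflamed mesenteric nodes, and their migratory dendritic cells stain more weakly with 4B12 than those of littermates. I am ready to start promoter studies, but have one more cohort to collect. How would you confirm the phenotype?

Restain both genotypes with and without a short acid strip. Inflamed nodes may contain extra CCL19, which can block 4B12 and imitate receptor loss.

Treat half of each chilled suspension with ice-cold 0.2 M acetic acid plus 0.5 M NaCl, and mock-treat the remainder. Neutralize straight away, wash twice and stain identically. Not every laboratory sees this effect, so first try 15–60 seconds on CCL19-loaded and unloaded cells, seeking recovery without damage. If knockouts brighten to match stripped littermates, occupancy is likely. Pursue internalization and transcription if a deficit survives.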